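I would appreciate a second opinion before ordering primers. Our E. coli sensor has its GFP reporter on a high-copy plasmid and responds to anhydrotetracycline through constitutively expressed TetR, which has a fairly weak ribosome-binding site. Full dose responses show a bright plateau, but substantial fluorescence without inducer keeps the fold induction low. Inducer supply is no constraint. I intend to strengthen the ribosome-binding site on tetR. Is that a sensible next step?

Yes, go ahead. Extra regulator causes leak when it is a LuxR-type activator so abundant that it turns on transcription without ligand. Those circuits can benefit from much weaker translation. Your regulator is TetR, a repressor, so it keeps the reporter off by occupying its operators. With many operator copies to cover, too little TetR usually means more leak.

Build medium and strong ribosome-binding site versions of tetR, leaving the reporter unchanged. Grow them beside the current sensor and cells without GFP, then repeat the whole titration. Calculate background-corrected fluorescence per optical density and compare baselines and plateaus separately. More TetR may require more anhydrotetracycline, so make sure each curve levels off at a dose that does not impair growth.

Choose the construct with the highest induced-to-uninduced ratio at your working dose, checking that its baseline can be distinguished from autofluorescence. If additional repressor does not lower the background, look next at readthrough from upstream and at the reporter promoter's operators.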